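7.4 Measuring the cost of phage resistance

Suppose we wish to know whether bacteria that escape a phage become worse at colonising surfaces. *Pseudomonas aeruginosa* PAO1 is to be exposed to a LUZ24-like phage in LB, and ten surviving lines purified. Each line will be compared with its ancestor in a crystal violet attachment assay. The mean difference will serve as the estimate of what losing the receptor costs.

This estimate is meaningful only if the lines have lost the receptor. With some phages of this group, killing in LB is too feeble to enrich resistant cells, and sensitive survivors could make resistance look free of cost. Acetate minimal medium allows these phages to clear PAO1 and select mutants lacking the receptor polysaccharide, Psl. The mechanism is unsettled.

Because laboratories differ in their findings, begin by comparing LB with MOPS medium containing 20 mM acetate, calcium chloride and ferrous chloride. Follow triplicate cultures hourly by OD600 for 24 hours at 37°C, starting from 10⁵ CFU/mL with either no phage or one per cell. Clearing beside a growing control counts even if regrowth follows.

In a medium that passes, shake about 10⁵ cells with 10⁸ PFU per sealed 200 µL well for 36–48 hours. Streak independent survivors three times, retest resistance and sequence them with the ancestor. Clearing does not establish receptor loss, which requires adsorption and complementation tests.

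Where killing is weak in LB and strong in acetate, derive the lines in acetate and measure attachment on the confirmed mutants.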